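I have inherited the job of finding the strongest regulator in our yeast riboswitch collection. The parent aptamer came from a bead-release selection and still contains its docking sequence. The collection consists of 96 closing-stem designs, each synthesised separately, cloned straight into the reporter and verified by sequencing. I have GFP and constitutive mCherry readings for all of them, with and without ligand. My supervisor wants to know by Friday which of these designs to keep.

Could the best candidate have gone missing before measurement? That happens when a library must hybridise to a capture oligonucleotide, which removes RNAs that sequester their docking sequence and can justify a parallel column selection. But these designs went directly from synthesis into yeast, and I have readings for every one. Nothing filtered them by hybridisation, so a column would add nothing to this choice. I will calculate GFP/mCherry, divide the ligand-free value by the ligand-treated value, and rank as usual. Then I will retransform the leaders and check dose response and specificity.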